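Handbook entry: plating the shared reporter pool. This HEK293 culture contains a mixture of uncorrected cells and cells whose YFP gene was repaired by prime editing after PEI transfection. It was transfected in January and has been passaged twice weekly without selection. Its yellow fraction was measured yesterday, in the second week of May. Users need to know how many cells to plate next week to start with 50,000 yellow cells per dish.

1. Note the dates. Even neutral edits decline in frequency after the 72-hour reading following PEI delivery, probably from toxicity. This pool recovered months ago, so yesterday's value applies.
2. Divide 50,000 by that fraction and plate as usual. At one quarter yellow, that means 200,000 cells.
3. Skip delivery troubleshooting, because no recovery lag remains. Mixing sorted, recovered cells, trying gentler reagents and integrating a selectable editor (using CAG rather than CMV, with expression checked before changing guides) are for fresh transfections that lose yield.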